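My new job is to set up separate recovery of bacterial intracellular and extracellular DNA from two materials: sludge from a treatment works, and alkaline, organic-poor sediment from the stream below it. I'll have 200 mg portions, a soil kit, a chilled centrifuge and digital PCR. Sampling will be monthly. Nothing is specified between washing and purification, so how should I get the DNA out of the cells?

The open decision is what goes into the bead tube. Putting everything in sounds thorough, but it exposes the cells and their DNA to the matrix during lysis. That can lose more than the attached cells are worth, possibly through adsorption or physical protection, and the balance depends on the material.

My sludge will probably benefit from keeping its solids. My sediment could yield under 1% that way, and make the stream look nearly barren. Since other labs' experience is inconsistent, these are only starting guesses.

For sediment, I'll wash three times in 0.12 M sodium phosphate at pH 8, with 50 mg of acid-washed polyvinylpolypyrrolidone in the first wash. I'll drop the solids at 500×g, pellet the pooled cells at 10,000×g, and beat only that pellet. For sludge, I'll wash in buffered saline with 5 mM EDTA, then 0.125% trypsin followed by its inhibitor, and lyse solids and cells together.

Before the monthly rounds, each material gets replicated spikes of gram-positive and gram-negative cells, around 10^7 each. Holding its buffers constant, I'll extract pellet, solids and both, and compare native 16S yields too. The solids will share the cells' tube only where they improve recovery.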